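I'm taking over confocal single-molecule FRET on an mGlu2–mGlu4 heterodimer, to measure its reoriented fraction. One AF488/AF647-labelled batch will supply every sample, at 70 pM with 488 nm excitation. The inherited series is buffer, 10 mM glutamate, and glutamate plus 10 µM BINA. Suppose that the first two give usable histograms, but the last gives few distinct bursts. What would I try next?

Most people would suspect poor labelling, but the same batch would have worked in the other two tubes. What sets the last apart is an extra compound, more than a hundred thousand times as concentrated as the protein. At that ratio a very weak glow can rival the intended signal, and the detector pools them. I recall that some plant flavonols make fluorescent parasites seem to survive treatment, probably because compound retained in the host cells emits in the parasites' channel.

For me the suspect is BINA. In mGlu2 measurements it adds background under 488 nm light, probably fluorescence, though the source hasn't been identified. My receptors could be present but hard to see, and I might wrongly decide that the modulator precipitates them. Subtracting counts afterwards wouldn't rescue the missed events.

I'd first compare protein-free buffer with and without BINA at the same laser power, which should expose any added light. Then I'd repeat at 1 µM with 10 mM glutamate. For AF488-labelled mGlu2, that tenfold cut from the green-donor dose keeps bursts detectable without sacrificing reorientation. I can't assume that it saturates a heterodimer, so I'd test both doses on a green-excited reorientation sensor of this pair, and adopt 1 µM if the active populations match.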